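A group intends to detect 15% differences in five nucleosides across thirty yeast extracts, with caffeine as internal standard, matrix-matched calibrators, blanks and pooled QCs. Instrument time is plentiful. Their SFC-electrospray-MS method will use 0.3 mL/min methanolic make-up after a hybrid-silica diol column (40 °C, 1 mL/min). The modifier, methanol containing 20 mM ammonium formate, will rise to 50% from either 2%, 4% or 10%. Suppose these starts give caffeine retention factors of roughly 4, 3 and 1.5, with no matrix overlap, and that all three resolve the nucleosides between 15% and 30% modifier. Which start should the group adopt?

All three starts resolve the nucleosides and keep caffeine clear of the matrix, so the choice turns on how well caffeine tracks the analytes. Greater retention ordinarily looks safer, but here it is obtained by eluting the standard in a mobile phase less like the one carrying the nucleosides.

After the carbon dioxide expands, the electrospray is fed by the modifier and make-up. The nucleosides, eluting at 15% to 30%, arrive in about 0.45 to 0.60 mL/min of liquid containing 7 to 10 mM ammonium formate, assuming salt-free make-up. Near the starting composition, caffeine would arrive in 0.32 mL/min with about 1.3 mM salt at 2%, 0.34 mL/min with 2.4 mM at 4%, or 0.40 mL/min with 5 mM at 10%. The gradient will raise these figures somewhat, but should preserve their order.

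The make-up supplies enough liquid to sustain a spray in every case, so solvent starvation is unlikely. It does not equalise the salt concentration or the proportion of expanding gas, both of which can affect ionisation. A constant response difference would be absorbed by the matrix-matched calibrators. The risk is a fluctuation affecting caffeine alone, since that would enter all five ratios and erode sensitivity to a 15% difference. Low starts are more exposed, because a small error in delivering 20 or 40 microlitres of modifier per minute is a larger fractional change in salt supply. Pooled QCs would reveal such scatter but could not remove its random part.

Against this, the 10% start leaves caffeine with a retention factor of only 1.5. The main danger of early elution is suppression by poorly retained material, which the stated absence of matrix overlap rules out. Weaker focusing at injection could broaden the nucleoside peaks, but they remain resolved. The shorter run carries little weight when instrument time is plentiful.

Extra retention therefore buys nothing needed here, while the highest start ionises the standard under conditions closest to those of the analytes. The group should start at 10% modifier.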